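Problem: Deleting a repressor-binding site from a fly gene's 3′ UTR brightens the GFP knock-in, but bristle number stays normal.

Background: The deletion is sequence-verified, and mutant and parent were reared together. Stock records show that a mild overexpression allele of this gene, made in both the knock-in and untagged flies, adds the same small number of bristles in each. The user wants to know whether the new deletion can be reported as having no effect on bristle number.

Diagnosis: The likely explanation is that the fly tolerates this increase. A result like this can mislead when a tag weakens the protein, keeping its total activity below the level that produces a defect. That possibility calls for repeating the edit in untagged flies whenever the fusion has been validated only by appearance, a blot or a severe genotype. Here, however, a mild overexpression allele has the same effect with and without GFP. That tests the fusion on the relevant trait near its threshold, where masking would show, so the knock-in is suitable for phenotyping.

Action: Continue with the current stocks. Count bristles blind in mutant and parental flies of the same sex, and check more than one rearing temperature. Express the brightening as mutant signal divided by parental signal, after background subtraction, in equivalent cells at the same stage.

Reporting: If the counts still match, state that the deletion increases expression with no detectable bristle change under the conditions tested. Reserve the word "dispensable" until you have also tested it in flies lacking a parallel repressor.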